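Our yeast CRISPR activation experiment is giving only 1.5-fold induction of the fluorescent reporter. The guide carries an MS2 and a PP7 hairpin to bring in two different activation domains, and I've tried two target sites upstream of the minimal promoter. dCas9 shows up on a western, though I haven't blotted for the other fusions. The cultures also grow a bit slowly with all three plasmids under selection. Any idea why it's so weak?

My first suspect is the dual-hairpin guide, since extensions can lower guide levels or misfold. Poor activator expression comes next, followed by target position and plasmid burden.

The quickest way to separate these is to test plain and hairpin guides with dCas9-VPR at your existing sites. If only the plain guide works, rebuild using a published yeast scaffold RNA design, keeping its linkers intact. Check for runs of five or more Ts, which can terminate Pol III transcription early.

If both work, recruitment is the likely problem. Blot both fusions, confirm that they have nuclear localisation signals and nonaggregating coat proteins, and test each separately. Two MS2 hairpins with MCP-VP64 make a good benchmark and a simpler fallback.

If neither works, try three or four sites about 100 to 300 bases upstream of the transcription start, clear of the TATA box, where dCas9 can repress. Also compare a nontargeting guide with a reporter-free strain, since leakiness and autofluorescence both compress fold induction.

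Slightly slow growth is normal under triple selection, but run the cultures through a flow cytometer if you can. A bright minority suggests plasmid loss or toxicity, in which case integrate dCas9 and the activators under moderate promoters. Measure in mid-log phase, using several fresh transformants.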